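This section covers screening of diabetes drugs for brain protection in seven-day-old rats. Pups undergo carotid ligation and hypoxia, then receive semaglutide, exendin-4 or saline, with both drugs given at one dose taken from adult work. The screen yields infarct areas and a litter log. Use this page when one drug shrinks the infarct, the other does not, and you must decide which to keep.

Measure blood glucose in injured pups before dropping either drug. Semaglutide can cause prolonged hypoglycaemia at a dose where exendin-4 does not, worsening injury and potentially hiding protection.

1. Sample every group before dosing and at 30 minutes, 2 hours and 24 hours. Tolerance in adults or healthy pups may not transfer.
2. Tabulate deaths and report survivors separately, because scoring deaths as maximal injury can cancel a benefit.
3. If glucose falls, give 2 mg/g orally and remeasure, since more may be needed.
4. Titrate each drug separately. Try single semaglutide injections across 0.1–0.5 µg/g, seeking protection with normal glucose and no excess deaths.
5. Retest saline, the original dose and a lower dose, each with and without glucose. Protection restored at the original dose, against saline plus glucose, supports masking.
6. Take temperatures back in the nest, because cooling exaggerates protection.

These amounts rest on limited mouse evidence, and masking is unproven, so verify both in rats. If glucose stays normal, examine brain exposure, timing and power.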